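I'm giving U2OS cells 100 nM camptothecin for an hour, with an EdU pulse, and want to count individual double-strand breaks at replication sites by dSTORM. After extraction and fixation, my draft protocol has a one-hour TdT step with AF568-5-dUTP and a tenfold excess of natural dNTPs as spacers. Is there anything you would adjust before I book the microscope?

Yes, make the dye nucleotide the majority and react for much longer. Use 50 µM AF568-5-dUTP with 10 µM total dNTPs for 12 hours at 37 °C, dark and humidified, and click the EdU afterwards. Your spacers probably outrun the bulky dye nucleotide, producing some completely unlabelled tails, so breaks go uncounted. Getting dye onto more ends matters more than brightness. The evidence is only qualitative, so vary dNTPs and time on identically treated cells, seeking a plateau in background-subtracted counts with little signal when TdT is omitted.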